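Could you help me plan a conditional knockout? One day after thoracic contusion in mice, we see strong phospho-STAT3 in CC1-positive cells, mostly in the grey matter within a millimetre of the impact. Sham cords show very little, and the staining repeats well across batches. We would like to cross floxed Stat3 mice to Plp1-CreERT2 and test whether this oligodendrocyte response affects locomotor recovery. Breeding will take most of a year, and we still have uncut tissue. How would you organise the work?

Identify those cells before you breed anything. A day after contusion, nearby grey matter neurons can acquire CC1 labelling, so your cross could leave Stat3 intact in the very cells you saw responding. Reproducibility cannot exclude this, and neither can shams, where CC1 still behaves normally. The evidence is limited and the proportion of neurons is unknown, so check your stored tissue.

First, stain CC1 and phospho-STAT3 with NeuN. Compare overlap within single cells between injured and sham cords at matched distances, keeping grey and white matter separate. Treat large cells with large, pale nuclei as possible neurons even without NeuN, which injury can weaken.

Next, repeat with SOX10, requiring both nuclear SOX10 and CC1 for an oligodendrocyte. Calculate phospho-STAT3 positivity per animal for each cell type.

Then choose the driver. If induction persists in confirmed oligodendrocytes, your cross is justified. If it lies in neurons, consider a neuronal driver. Induction in white matter CC1-positive cells would support an oligodendrocyte response there, but would leave your grey matter cells unidentified.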